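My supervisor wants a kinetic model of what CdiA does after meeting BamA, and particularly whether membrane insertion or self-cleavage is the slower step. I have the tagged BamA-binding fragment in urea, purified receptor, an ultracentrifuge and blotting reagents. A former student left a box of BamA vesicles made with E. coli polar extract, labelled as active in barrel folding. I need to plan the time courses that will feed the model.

Both rates are useful only if the membrane lets the whole reaction run. The label on that box certifies BamA's folding activity, which CdiA does not appear to use. It seems to dock and then enter the bilayer by itself. Polar extract would probably give me a flat cleavage trace, and I might wrongly model that as very slow chemistry. I need fresh vesicles of DMPC, the most effective of the saturated C10 to C14 phosphatidylcholines.

First, I combine 200 µl of 10 µM BamA, in pH 8 Tris-buffered saline with 0.03% dodecyl maltoside, and 40 µl of sonicated 20 mg/ml DMPC in water. I leave this on ice for five minutes, dilute with 8 ml of detergent-free buffer, and chill for another 30 minutes. I spin for two hours at about 250,000 × g, take the pellet up in 200 µl, and sonicate briefly to translucence. Empty liposomes go through identical handling.

Next, I start reactions with about 2.5 µM BamA and 1 µM CdiA straight from urea. I keep them at 25 °C, since drift around DMPC's transition near 24 °C could distort the rates.

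I sample for four hours, most densely at the start, and split each aliquot. One half is blotted for the N-terminal tag to give cleaved/(cleaved + uncleaved). The other is pelleted and carbonate-washed to give the stably associated fraction. Spinning takes time, so I record that delay.

I expect around four fifths to associate within half an hour, while cleavage takes hours to pass about 70%. Empty liposomes should reach only a tenth or so, which I can include as a separate route. A binding mutant should resemble that background, and a cleavage-site mutant should remain whole.

Finally, I fit association followed by cleavage. The constants will apply to this fragment, at this temperature, in DMPC without lipopolysaccharide. Other blends or temperatures would need their own measurements.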